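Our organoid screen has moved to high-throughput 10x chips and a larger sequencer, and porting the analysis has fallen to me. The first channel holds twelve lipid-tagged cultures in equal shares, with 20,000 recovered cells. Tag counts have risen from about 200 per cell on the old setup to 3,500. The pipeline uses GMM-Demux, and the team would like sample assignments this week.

I can't assume the extra depth is harmless. At thousands of counts, GMM-Demux can mislabel singlets as doublets, costing us good cells. I'll use demux_tags and judge both callers against loading. At 0.4% per 1,000 cells, total doublets should be 8%, and tags can reveal 8% × (1 − 1/12), or about 7.3%. Evidence for this depth effect is thin, so I'll downsample our reads and see whether doublet calls climb past that figure with depth. I'll also check the replacement for too few doublets and excess unassigned cells.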